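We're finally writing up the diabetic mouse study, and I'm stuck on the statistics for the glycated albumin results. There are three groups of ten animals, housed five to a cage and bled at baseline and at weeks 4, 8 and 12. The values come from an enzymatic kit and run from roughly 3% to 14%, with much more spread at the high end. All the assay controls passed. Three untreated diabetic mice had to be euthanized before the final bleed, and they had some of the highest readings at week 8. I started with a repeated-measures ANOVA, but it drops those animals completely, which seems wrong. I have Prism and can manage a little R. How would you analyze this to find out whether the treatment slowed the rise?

I'd use a linear mixed model on log-transformed glycated albumin. It keeps the three euthanized mice's earlier readings, and the log handles the greater spread at high values.

1. Plot each mouse's trajectory, marking those three. Arrange the data with one row per bleed, unique mouse and cage IDs, and week as a factor.

2. In R, load lmerTest and fit `fit <- lmer(log(GA) ~ group*week + (1|cage) + (1|cage:week) + (1|mouse), data=d)`. The cage terms allow cagemates to share both a level and a time course. Check that the residual spread is now roughly even. A singular fit warning usually means a cage variance was estimated as zero.

3. Make your primary comparison the change from baseline to week 12 in treated versus untreated diabetic mice. With emmeans, run `contrast(emmeans(fit, ~ group*week), interaction="revpairwise")` and take that row, using `confint()` for the interval. Exponentiate to get a ratio of fold changes. With treated as the numerator, 0.80 means a 20% smaller fold change. Treat weeks 4 and 8 as secondary, with Holm correction.

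4. Check how much the losses matter. The model assumes that the recorded data account for dropout, which the high week 8 readings make plausible but cannot prove. Repeat the analysis through week 8 only, then with a range of plausible week 12 values for those mice. If they would have risen faster than predicted, you are probably understating the benefit.

The main limitation is having only two cages per group. If treatment was assigned by cage or given in food or water, cage is the experimental unit and power will be low, so show the cage means and emphasize the confidence interval. Report the euthanasias by group, with timing and reasons.

Prism's mixed-effects option on the logged values, with the Geisser-Greenhouse correction, also keeps incomplete animals and makes a useful cross-check. It ignores cage, though, so I'd report the R analysis.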